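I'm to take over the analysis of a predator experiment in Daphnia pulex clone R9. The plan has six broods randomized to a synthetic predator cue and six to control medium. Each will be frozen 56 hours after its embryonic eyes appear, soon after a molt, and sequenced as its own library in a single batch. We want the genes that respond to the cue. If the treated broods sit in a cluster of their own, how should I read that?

My first thought is whether a cluster could mean something other than treatment. In R9 it can. At about 42 hours after eye appearance, late in the first juvenile instar, broods of matching age fall into two expression groups, and the gap exceeds the cue's effect. One group is low in kkv and nvd1, which rise ahead of molting, so it is probably running behind in the molt cycle. Controls turn up on either side. With samples from that age I would need to look at those markers before believing a treatment difference.

But these will be recently molted animals at 56 hours, and R9 doesn't show that split then. What does happen in this clone at 56 hours is that broods given synthetic cue cluster away from controls. That is their response, and removing the cluster would throw away what we are trying to measure. Adjusting for molt markers could also take out real signal, with no split to justify it.

So the job is the ordinary one.

1. I'll do the routine read quality and mapping work, then build a gene count table with one column per brood.
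2. I'll filter out genes with too few reads to test and normalize for library size.
3. I'll draw the usual principal component plot from variance-stabilized counts for the report, keeping every technically sound library.
4. I'll fit a negative binomial model to the raw counts and compare `~ treatment` against `~ 1`. There is one age and one batch, so neither needs a term.
5. I'll control the false discovery rate and report fold changes with adjusted p-values, stating the clone and sampling age.

If the treated broods cluster together, I'll read that as the cue response and run the six-against-six comparison as planned.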